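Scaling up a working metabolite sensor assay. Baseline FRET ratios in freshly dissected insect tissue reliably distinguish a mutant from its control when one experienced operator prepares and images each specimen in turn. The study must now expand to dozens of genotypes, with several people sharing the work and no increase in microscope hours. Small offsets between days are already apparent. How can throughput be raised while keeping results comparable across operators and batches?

I would move dissection off the microscope, either by fixing specimens or by running a staggered production line, and include the same reference controls in every session. With one person doing everything in turn, much of your booked time is probably spent dissecting.

1. Test fixation first, since it would let everyone prepare in parallel for automated imaging. Laconic and Pyronic can retain relative differences in adult fly mushroom bodies, though other sensors and tissues may not. Dissect in PBS, fix promptly in ice-cold 4% paraformaldehyde for one set time between 30 and 45 minutes, then rinse and mount in one medium. Adopt it only if your mutant difference survives fixation and your intended storage time.
2. If you stay live, have two people dissect while a third images, using multiwell dishes. Measure how long the ratio stays stable after dissection, then set a fixed imaging delay within that window. Keep batches to perhaps four to six specimens, since waiting tissue changes metabolically.
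3. Either way, use saved stage positions and acquire only the few planes you analyse.
4. Standardise age, sex, diet, time of day, saline and temperature. Warm up the lasers, lock the settings and image a stable fluorescent standard daily.
5. Include four to six controls per operator per session, interspersed throughout, plus your established mutant to show that the assay worked.
6. Code and randomise specimens, spreading each genotype over at least three days and two operators. Never give one person their own set of genotypes.
7. Automate the analysis and model the log ratio, with genotype and operator as fixed effects and day as a random effect. Count animals as replicates and control the false discovery rate.

Before starting, have everyone measure the known mutant and control on three days. Offsets that also appear in the fluorescent standard point to the instrument, while those following one person point to handling. Shared controls can correct an offset, but a shrinking mutant effect needs retraining or tighter timing. Use this pilot to set sample sizes, since fixation may reduce the effect, then screen with perhaps six to eight animals per genotype and confirm hits live from fresh crosses.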